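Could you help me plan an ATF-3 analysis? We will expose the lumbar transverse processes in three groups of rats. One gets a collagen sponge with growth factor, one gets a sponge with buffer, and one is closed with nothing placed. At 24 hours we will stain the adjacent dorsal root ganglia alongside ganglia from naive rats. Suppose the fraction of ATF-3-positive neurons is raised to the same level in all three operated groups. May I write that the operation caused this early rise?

A hurried write-up calling surgery and sponge inseparable would throw away an answer that your design provides. That wording is needed when every operated animal carries an implant. It matters especially for macrophages at one week, which buffer-soaked collagen beside the rat spine raises beyond the level seen after surgery alone. You, however, have rats closed with nothing placed, and you are asking about ATF-3 at 24 hours. If those rats show the full rise, it occurs without the implant, and the ordinary reading is correct.

I would proceed as follows.

1. Randomize the rats, and keep dissection, retraction and operating time alike across the operated groups. If practical, reveal each assignment only once the exposure is complete.
2. Collect the same ganglion levels at 24 hours. Fix and stain them together with the naive tissue, spreading the groups across staining batches.
3. Have someone unaware of the assignments score evenly spaced sections. Among neurons with a visible nucleus, calculate the percentage whose nucleus is ATF-3-positive, using one threshold throughout.
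4. Reduce the counts to one value per rat, since sections from the same animal are not independent replicates.
5. Compare the operated rats that received nothing with the naive rats. This difference estimates the effect of the operation.
6. Compare the buffer-sponge rats with the operated rats that received nothing, and the growth factor rats with the buffer-sponge rats. Give confidence intervals, so readers can see how closely the groups agree.
7. Name the marker and the time point in your conclusion.

You need no further group. If the pattern is the one you describe, write that the surgical exposure raised neuronal ATF-3 at 24 hours, with no detectable addition from the sponge or growth factor.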